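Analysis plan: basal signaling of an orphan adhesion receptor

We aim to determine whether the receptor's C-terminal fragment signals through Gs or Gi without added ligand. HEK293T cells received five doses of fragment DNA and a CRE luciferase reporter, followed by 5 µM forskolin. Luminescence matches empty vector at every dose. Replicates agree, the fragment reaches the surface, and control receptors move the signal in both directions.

Calling this fragment inactive would overlook that Gs stimulation and Gi inhibition can cancel. Extra DNA drives both, so the balance can survive a titration with perfect controls.

We will repeat the titration at zero, submaximal and high forskolin, starting from 0, 5 and 50 µM and adjusting to our cells' dose-response. Low background favors detecting Gs, and high background favors Gi. Fold response will be fragment luminescence divided by vector luminescence, matched for cell line, total DNA and treatment.

A reversal would suggest dual coupling, but evidence for that signature is limited, so we will also disable each pathway. At submaximal forskolin, an upward shift with pertussis toxin will support Gi/o, and a dose-dependent rise above toxin-treated vector will support Gs. Suppression emerging in Gαs/olf knockout cells will support Gi, provided they retain a usable forskolin response.

Known constitutive Gs and Gi receptors will validate both interventions, and G-protein dissociation BRET will check any assignment. Only if every condition stays flat with working controls will we report no detectable constitutive Gs or Gi activity.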